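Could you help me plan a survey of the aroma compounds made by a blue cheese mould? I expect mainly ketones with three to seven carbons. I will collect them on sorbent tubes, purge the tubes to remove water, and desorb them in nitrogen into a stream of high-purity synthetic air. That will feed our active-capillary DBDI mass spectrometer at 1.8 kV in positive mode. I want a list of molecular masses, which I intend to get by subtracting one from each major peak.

Humidify the synthetic air first. With purged tubes and dry gases, expect these ketones to appear mostly as fragments, so subtracting one would give you masses of compounds the mould may never have made.

Send 850 sccm of carrier through pure water, for a combined flow near 1100 sccm, and let it settle for 8 minutes or longer. Acquire a tube blank and a 2-hexanone standard from m/z 10. Confirm that m/z 101 dominates over 45 and 55. In your samples, identify hydrates, 18 units above MH⁺, and proton-bound dimers before assigning masses.

Why would a soft source break molecules apart? Drying removes the hydrated hydronium ions, and m/z 29 becomes the main background ion. That peak contains N₂H⁺, possibly with some HCO⁺. The likeliest explanation is that proton transfer from N₂H⁺ releases enough energy to split the ketone, although the plasma or interface might contribute.

Run the whole survey with humid carrier, and subtract one only from peaks assigned as MH⁺.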